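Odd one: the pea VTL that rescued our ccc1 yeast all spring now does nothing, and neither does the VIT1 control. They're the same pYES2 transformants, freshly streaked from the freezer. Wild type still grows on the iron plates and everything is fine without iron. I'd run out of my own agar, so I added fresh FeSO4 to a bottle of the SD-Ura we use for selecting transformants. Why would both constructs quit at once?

The likeliest cause is the sugar. SD-Ura for selecting transformants normally contains 2% glucose, which represses the GAL1 promoter in pYES2. Neither transporter would be expressed, so both strains would behave like empty vector. Wild type still grows because it has its own CCC1, and everything grows without iron because uracil selection doesn't depend on induction.

Check the bottle's recipe, then remake the plates with 0.67% yeast nitrogen base, uracil dropout mix, 2% agar and 2% galactose, with no glucose. You can include 1% raffinose to help growth. Add filter-sterilised galactose after autoclaving, and fresh FeSO4 at your spring concentration once the agar is at about 55 °C. Adding galactose to the borrowed medium won't work, since glucose repression overrides it.

For the cleanest rescue, grow the cultures overnight in raffinose dropout medium and give them four to six hours in 2% galactose before spotting. If you grow them in glucose, wash them first. Spot wild type, empty vector, VIT1 and the pea VTL on glucose and galactose plates, each with and without iron. Rescue that returns only on galactose confirms the explanation. Allow three to five days at 30 °C, as growth on galactose is slower.

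If the bottle turns out to contain galactose and no glucose, the next suspect is a harsher effective iron dose. A different medium pH, or fresh FeSO4 replacing an old oxidised stock, could overwhelm a partial rescue while sparing wild type. Return to your own recipe and try half, three quarters and all of your usual concentration. I'd only retransform if VIT1 still failed across that range, since two frozen stocks are unlikely to go bad together.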